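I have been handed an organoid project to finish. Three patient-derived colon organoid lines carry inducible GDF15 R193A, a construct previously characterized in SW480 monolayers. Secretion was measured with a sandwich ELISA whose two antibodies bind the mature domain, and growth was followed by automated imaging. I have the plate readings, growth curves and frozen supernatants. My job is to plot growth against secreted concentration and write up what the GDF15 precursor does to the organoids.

Both antibodies bind a domain shared by precursor and mature protein, so these readings cannot tell me which form is present. I would be relying on the mutation, and each organoid line has its own proteases. R193A largely blocks processing in SW480 yet still gives mature-sized protein in Caco-2.

I will scan the full precursor for arginine pairs with two residues between them. The motif at 209–212 is one candidate, although its use is untested. Cutting there would shorten the mature chain by under 2 kDa.

I need size separation, so I will run reducing blots of medium from empty-vector, wild-type and mutant versions of every organoid line, with SW480 alongside. C-terminal tags will exclude endogenous GDF15. I will divide the 12–15 kDa signal by its sum with the 35–40 kDa signal and compare constructs within each line. Precursor trapped in the matrix could inflate that fraction.

I can write about precursor effects only for lines with negligible mature protein. The others will need a different construct, checked the same way.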